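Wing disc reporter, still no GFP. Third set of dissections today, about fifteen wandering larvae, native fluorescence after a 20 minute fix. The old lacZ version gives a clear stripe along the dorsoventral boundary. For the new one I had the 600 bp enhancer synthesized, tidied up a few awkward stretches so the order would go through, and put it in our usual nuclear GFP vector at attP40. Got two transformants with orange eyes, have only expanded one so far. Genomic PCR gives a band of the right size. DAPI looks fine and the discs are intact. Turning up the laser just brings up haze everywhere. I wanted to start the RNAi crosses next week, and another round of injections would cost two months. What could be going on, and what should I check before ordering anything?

My best bet is that the tidying removed something the enhancer needs. Repeats and AT-rich runs can contain binding sites, and small deletions change their spacing. Today, align the ordered sequence against the actual lacZ insert, including both ends, and look for edits in conserved blocks or Su(H), Scalloped and TCF sites. Keep edits beside those on the list too, since even same-length changes in the flanks can sometimes silence an intact core.

The other possibilities are:

- The GFP is too weak to see natively, since lacZ detection is much more sensitive. Stain with anti-GFP, ideally in homozygotes, alongside a working reporter in the same vector and a nontransgenic control.
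- The line or construct is faulty. Orange eyes and the right band don't establish an intact reporter, so sequence from enhancer through GFP and check the second transformant.
- The enhancer works poorly with this promoter or at attP40. Suspect this if everything else checks out, particularly if the lacZ version used another promoter.

If the antibody reveals a stripe, use that readout, and if only the second line works, switch to it. If both are blank while the positive control works, amplify the exact original fragment from the lacZ plasmid or flies and reinject it, ideally with the original promoter.

You can still start the RNAi crosses next week using the lacZ line and anti-beta-galactosidase staining, so none of this needs to cost you two months.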